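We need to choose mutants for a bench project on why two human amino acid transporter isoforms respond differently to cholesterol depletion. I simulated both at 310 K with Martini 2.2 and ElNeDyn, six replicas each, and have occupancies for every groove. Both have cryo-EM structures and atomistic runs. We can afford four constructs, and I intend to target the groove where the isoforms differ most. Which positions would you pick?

Your occupancies record cholesterol visiting whatever surface the coarse-grained protein presented. Its backbone was held by springs, but its side chains could rotate. If a core-facing residue swung into the lipid in just one isoform, your largest difference could be an artefact shared by all six replicas. Settle that before ordering primers.

1. List the aromatics and other large residues in and around each groove, including sites known from homologues.

2. Map both structures to beads. For each residue, define x as the distance from its outermost bead to a core backbone bead, and call the mapped value x₀.

3. Follow x through your existing runs, marking residues that depart and remain lipid-exposed. Backbone RMSD cannot substitute for this.

4. Call a departure artificial when the cryo-EM and atomistic data consistently show an inward orientation. Residues that wander atomistically should remain free.

5. Work out occupancy for native and flipped frames separately. A rerun is needed if an artificial flip shifts the value or leaves too few native frames for comparison.

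6. Apply V = ½k(x − x₀)² to the offenders, treating equivalent positions consistently between isoforms. Try k ≈ RT/σ², using the atomistic standard deviation of x. For σ = 0.05 nm, that is about 1000 kJ/mol/nm². Adjust k against orientation only.

7. Begin again from the inward conformation, with the restraint active during equilibration and the whole of production.

8. Verify that x matches the reference and remote sites hardly move, then report restrained and unrestrained occupancies together.

The evidence for this artefact comes from one position in one protein family, so you may find no flips. Once the grooves are verified, take the largest remaining isoform difference and choose lipid-facing positions that contact cholesterol often and differ between the proteins. Avoid residues whose contacts arose only from an artificial flip, since mutating them may simply disrupt core packing.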